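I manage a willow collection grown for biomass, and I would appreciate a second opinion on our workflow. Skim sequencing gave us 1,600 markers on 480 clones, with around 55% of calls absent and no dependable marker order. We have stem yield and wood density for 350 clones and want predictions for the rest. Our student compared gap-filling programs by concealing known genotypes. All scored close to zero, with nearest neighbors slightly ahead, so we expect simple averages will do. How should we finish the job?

Keep those programs in contention until you have seen how well they predict stem yield and density. Your student's score, R² = 1 − sum((true − imputed)²)/sum((true − mean)²), describes genotype recovery alone. Rare alleles, weak linkage disequilibrium and distant relatives all depress it. A trait model draws on resemblance over the whole marker set, so information too faint to show at one locus may still be useful. With over half your calls absent, averaging erases a good deal of that resemblance, and other imputers have the most room to help.

First, assemble one genotype table containing all 480 clones and no trait columns. Remove only markers missing more than about 70% of their calls.

Second, prepare a mean-filled version, a nearest-neighbor version and a random forest version, keeping decimals throughout. For the forest, initialize with means and take the markers in ascending order of missingness. Regress each marker's observed calls on all the others using 100 trees, then overwrite its gaps. Track sum((new − old)²)/sum(new²) after each complete round. Return to the preceding round's table as soon as this goes up, or finish after round ten.

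Third, create repeated cross-validation folds for the 350 measured clones and reuse them for every version. Fit ridge regression and record the correlation between held-out measurements and predictions. Any tighter marker cutoff should face the same test.

Fourth, choose separately for yield and density, confirming the result within species or breeding groups so that population structure does not mislead you. The leader on concealed genotypes need not lead here. Train the chosen model on all 350 clones and predict the remaining 130.

This advice rests on grain crops, and willow may gain little. If averages do equally well in your folds, use them. Whichever wins, confirm any individual genotype you need by direct assay.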